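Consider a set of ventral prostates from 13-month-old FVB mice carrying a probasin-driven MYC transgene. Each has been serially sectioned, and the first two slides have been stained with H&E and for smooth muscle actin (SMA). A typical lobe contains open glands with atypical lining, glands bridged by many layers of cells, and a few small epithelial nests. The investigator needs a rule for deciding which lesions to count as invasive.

These lesions lose their two surrounding layers in order, with smooth muscle going first and basal cells later. A section can therefore catch a gland with both layers, with basal cells only, or with neither.

SMA looks the same in the last two states. Since the middle state includes many pre-invasive cribriform glands, a count of unsheathed lesions equals the invasive ones plus those precursors. Separating them takes a basal marker, so stain the next slide for keratin 5 or p63, with benign glands proving that the stain worked.

Surviving basal cells are sparse, and one plane can miss them. It follows that absence must be confirmed at another depth and accompanied by evidence of spread. The rule becomes: unequivocal carcinoma equals infiltration of stroma or fat plus complete basal loss.

Small buds leaving cribriform glands represent the transition and may retain basal cells, so tally them separately as apparent microinvasion. They are less atypical than intraepithelial neoplasia, which rules out a nucleolar requirement.

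This ordering rests on descriptive evidence. Gauge its effect by scoring a few lobes with and without the basal slide.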